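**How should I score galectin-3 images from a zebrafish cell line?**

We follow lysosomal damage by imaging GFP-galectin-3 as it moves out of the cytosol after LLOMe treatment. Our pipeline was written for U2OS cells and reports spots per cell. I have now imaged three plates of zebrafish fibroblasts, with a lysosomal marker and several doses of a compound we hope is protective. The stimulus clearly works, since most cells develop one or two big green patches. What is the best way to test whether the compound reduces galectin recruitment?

**Best answer**

The usual approach is to keep the spot count for consistency, but that only works if more recruitment makes more separate spots. Your patches could lose much of their galectin and still count as one or two. Counts can therefore detect LLOMe perfectly well while missing partial protection. A cutoff such as "more than three spots" would even call your responders negative.

Reanalyze your images with intensity and area as the main readouts.

1. Confirm the morphology in wells with and without LLOMe, and make sure the size filter keeps the largest patches. Commit to your readouts before seeing the compound's p-values.
2. In each cell, divide mean patch fluorescence by mean fluorescence in the remaining cytoplasm, which helps correct for expression. Also sum the patch areas. Cells without patches have zero area and no defined ratio, so report how common they are.
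3. For each measure, calculate control separation as (median₁ − median₂)/√(MAD₁² + MAD₂²). The two groups are stimulated and unstimulated wells, and MAD is 1.4826 times the median absolute deviation across wells. Ideally, check that a weaker LLOMe dose gives an intermediate value.
4. Run a time course, since the fish cells may recruit more slowly and the compound may delay them further.
5. Test several compound doses with and without LLOMe, and report intensity, area and counts across independent plates.
6. Check cell numbers for toxicity and inspect the lysosomal channel, because altered organelle clustering can also change patch area.

Smaller, dimmer patches at a similar count support reduced recruitment at that time point. A flat count alone settles nothing.

The evidence for this advice is thin and comes from tagged parkin, so use step 3 to check it for galectin. Counting remains suitable wherever your cells make many distinct spots.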